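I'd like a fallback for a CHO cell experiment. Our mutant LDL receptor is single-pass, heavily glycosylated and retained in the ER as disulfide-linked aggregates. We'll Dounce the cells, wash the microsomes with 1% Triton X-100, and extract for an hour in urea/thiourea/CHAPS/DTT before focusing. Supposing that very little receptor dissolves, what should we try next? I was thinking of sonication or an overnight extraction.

Both ideas act late, after the aggregates have already been separated from the lipid that housed them. That separation can make aggregates bigger and more stubborn, probably by allowing their membrane-spanning regions to pack together.

Triton washing can do this to single-pass glycoproteins in yeast. It is only a suspicion for CHO microsomes, but your receptor has the same features, so you might be fighting insolubility that the wash created.

Go back to fresh microsomes and split them. Wash one half in Triton and leave the other unwashed. Give each an hour at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and clarify them identically. Boil the pellets in 4% SDS with DTT, and blot equal proportions of all four fractions. If the wash is responsible, the unwashed half should have more of its receptor in the supernatant, and you should extract directly from then on.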